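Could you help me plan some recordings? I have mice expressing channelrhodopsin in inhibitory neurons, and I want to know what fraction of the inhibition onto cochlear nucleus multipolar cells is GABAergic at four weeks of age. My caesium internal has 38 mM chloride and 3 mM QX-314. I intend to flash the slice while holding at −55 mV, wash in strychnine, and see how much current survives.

Find out where each component reverses before settling on −55 mV. Under your conditions, the GABA-A reversal can sit 10–15 mV below glycine's and as much as 30 mV or so below calculated ECl. That could put it almost at your holding potential, where a substantial input would leave barely any current. Not every lab sees this, so start with about five cells.

1. Flash at randomized 10 mV steps from −107 to +13 mV, with four repeats and 10 seconds between trials.
2. Repeat in 2 µM strychnine, then confirm that adding 10 µM gabazine abolishes the response.
3. Subtract the strychnine (GABA-A) curve from control to estimate glycine.
4. Correct for junction potential and residual series resistance, then read both zero crossings.
5. Compare their separation with your error and with drift in time-matched cells given neither blocker.

Clear agreement permits one voltage well away from the shared reversal. Otherwise I recommend slopes, on reasoning rather than a direct accuracy comparison. Measure both at −60 mV in every cell and report gGABA/(gGABA + gGly).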